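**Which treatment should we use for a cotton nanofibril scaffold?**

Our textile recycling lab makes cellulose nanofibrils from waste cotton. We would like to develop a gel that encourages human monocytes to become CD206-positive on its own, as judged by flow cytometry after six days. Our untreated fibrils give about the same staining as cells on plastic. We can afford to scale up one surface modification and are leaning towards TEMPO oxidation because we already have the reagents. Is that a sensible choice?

**Best answer**

Make a small phosphorylated batch and test it before scaling up anything. TEMPO oxidation introduces carboxylates, and with wood fibrils these yield only about half the CD206-positive fraction that phosphate does, despite similar stiffness and substitution. Sulfation offers little gain over untreated cellulose. Simply making the surface negative is therefore an unreliable design rule.

Aim for about 0.84 mmol/g phosphate. Multiplying that value by 0.162 gives an approximate degree of substitution of 0.14. Begin at 0.5% solids and autoclave the gel. Preserve its concentration by using one measure of 10× PBS per 19 of gel, followed by one measure of concentrated cells per 20 of the blend.

Treat this as a starting point for cotton, since the supporting evidence involves a single wood-derived phosphorylated material and few donors. Put a TEMPO batch of similar substitution alongside it, tuning the solids until their storage moduli agree at 37°C. Otherwise you will confuse chemistry with stiffness. Split each donor's monocytes among both gels, unstimulated wells and M-CSF/IL-4 wells, and let day-six survival and CD206 staining decide.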